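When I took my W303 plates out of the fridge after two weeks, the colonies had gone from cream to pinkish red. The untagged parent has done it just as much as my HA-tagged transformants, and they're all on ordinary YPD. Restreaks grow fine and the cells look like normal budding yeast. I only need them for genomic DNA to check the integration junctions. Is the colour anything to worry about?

No, the colour is normal for W303, and your colonies are fine for genomic DNA. The standard strain carries the ade2-1 mutation, which blocks adenine synthesis. Once the cells use up the adenine in ordinary YPD, they switch on the pathway, and an intermediate builds up and forms a red pigment in the vacuole. The colour deepens as plates age, including in the fridge. Your parent has changed just as much, so it has nothing to do with the HA tag.

The pigment won't interfere with extraction or PCR. Since you already have restreaks, use those, as fresh cells lyse more easily. For a quick prep, suspend a colony in 100 µL of 200 mM lithium acetate with 1% SDS, heat at 70 °C for five minutes, add 300 µL of ethanol and spin at full speed for three minutes. Wash the pellet with 70% ethanol, dry it briefly, resuspend in 100 µL of water, spin out the debris and use 1 µL per PCR. Run the untagged parent alongside as the negative control for both junctions.

If you'd like future cultures to stay cream, add about 40 mg/L adenine sulfate to the YPD. That mainly matters for microscopy, because the pigment fluoresces. When choosing colonies to freeze, take typical pink ones, since an odd white colony on a red plate is often a petite or has picked up another mutation in the adenine pathway.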